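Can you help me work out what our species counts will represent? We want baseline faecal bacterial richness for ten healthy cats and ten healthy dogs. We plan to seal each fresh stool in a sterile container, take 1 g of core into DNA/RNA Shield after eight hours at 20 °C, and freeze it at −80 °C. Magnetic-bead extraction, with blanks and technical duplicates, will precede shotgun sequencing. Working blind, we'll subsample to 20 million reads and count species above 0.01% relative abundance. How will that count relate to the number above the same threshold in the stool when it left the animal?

Your count should be close to the number of species above 0.01% in the freshly passed stool, with small differences in either direction from species lying near the cutoff. It is a reasonable baseline for both cats and dogs.

The step to weigh is the eight hours at 20 °C, since bacteria can grow or die unevenly before they are stabilised. To change richness appreciably, that would have to move many species across the threshold in the same direction, either through extensive DNA loss or through a bloom large enough to dilute everything else.

Neither is likely over this interval. The core of a sealed stool stays largely anoxic, and gut bacteria grow much more slowly at 20 °C than at body temperature, particularly in an already crowded community. Sequencing also detects DNA whether or not a cell remains viable, so a sensitive anaerobe that dies will generally still be counted. Facultative organisms such as E. coli may increase somewhat, but they are usually a small share in healthy animals. As an illustration, even a rise from 1% to 5% would lower everyone else's relative abundance by only about 4%. That would remove only species starting between 0.0100% and roughly 0.0104%. Days at room temperature would be a greater concern. Once the sample is mixed into Shield and frozen, further change effectively stops.

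Your depth is also ample. At 20 million reads, 0.01% corresponds to about 2,000 reads if most are assigned to bacteria, giving counting noise of roughly 2%. The blanks will reveal contaminants, and the duplicates will show how many borderline species come and go between extractions.

You can proceed as planned and report the result as species richness above 0.01%, as defined by your extraction method and reference database.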